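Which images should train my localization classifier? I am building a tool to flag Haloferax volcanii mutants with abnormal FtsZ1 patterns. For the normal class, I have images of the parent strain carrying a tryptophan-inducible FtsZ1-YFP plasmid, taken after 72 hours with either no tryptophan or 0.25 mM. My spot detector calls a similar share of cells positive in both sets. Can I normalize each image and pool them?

Pooling would probably teach your classifier that aggregates are normal. A positive call only shows that a cell has enough protein to make a spot. In stationary phase, leaky expression supplies that much, usually as several small puncta. Continuous induction usually gives a lone focus around ten times brighter, and normalizing each image erases that difference.

Go back to the raw files. If the settings match and nothing is saturated, extract spot count, area and intensity. Also plot each cell's mean pixel value minus background on a log axis, alongside plasmid-free controls.

Then collect a new normal class. Using a trpA-positive strain, preculture without tryptophan, dilute, and regrow for 12 to 18 hours. The dim puncta should disappear within about 12, leaving faint rings. For stronger signal, add tryptophan only at dilution, choosing the lowest useful dose up to 0.25 mM. Treat the mutants identically.

Before training, inspect cells at 0, 6, 12 and 18 hours, since this behaviour is not established for every fusion. If bright solitary foci persist, suspect inclusion bodies and cut the dose or duration.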